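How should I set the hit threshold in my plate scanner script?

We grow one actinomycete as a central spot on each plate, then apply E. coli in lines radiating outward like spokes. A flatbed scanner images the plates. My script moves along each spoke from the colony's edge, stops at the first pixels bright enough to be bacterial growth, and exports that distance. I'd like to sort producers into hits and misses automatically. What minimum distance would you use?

Change the stopping rule before choosing a threshold. Bacteria can grow beside a producer yet be suppressed farther out, and your script would return zero there. How often E. coli does this is unknown, so recheck your scans.

Extract brightness along each complete spoke and compare it, position by position, with producer-free spokes. Inoculate both evenly, because running out of cells resembles suppression. Let variation among replicate controls set the cutoff for reduced growth. Export every affected interval, summing end minus start separately for partial and complete inhibition. Retest producers with outlying intervals, and reserve "miss" for spokes matching controls everywhere.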